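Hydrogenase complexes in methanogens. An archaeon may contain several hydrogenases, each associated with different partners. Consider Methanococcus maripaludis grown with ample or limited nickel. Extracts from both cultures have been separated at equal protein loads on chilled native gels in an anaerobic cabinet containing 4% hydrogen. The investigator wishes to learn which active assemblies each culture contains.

An activity stain reports only the forms that work under the staining conditions. Cabinet gas provides roughly 30 µM dissolved hydrogen, whereas pure hydrogen provides about 800 µM. Because complexes differ in their response to this shortage, developing the gel in the open cabinet can erase a prominent band and suggest an assembly defect.

The inventory should therefore be made under 100% H2. Before leaving the cabinet, the gel is enclosed in a gas-tight container with anoxic buffer and 1 mM benzyl viologen. The container is flushed at a safely vented station, held under pure hydrogen, and photographed until no further bands emerge. A second gel, matched for load, dye and duration, stays in cabinet gas to identify forms needing more hydrogen. This comparison matters because support for the effect is qualitative and limited to a cyanobacterial enzyme.

Bands are identified by mass spectrometry, with deletion controls where available. A lost band suggests disassembly only if subunit distributions along the sliced lane also shift. Lower hydrogen pressures remain appropriate for asking which forms work physiologically.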